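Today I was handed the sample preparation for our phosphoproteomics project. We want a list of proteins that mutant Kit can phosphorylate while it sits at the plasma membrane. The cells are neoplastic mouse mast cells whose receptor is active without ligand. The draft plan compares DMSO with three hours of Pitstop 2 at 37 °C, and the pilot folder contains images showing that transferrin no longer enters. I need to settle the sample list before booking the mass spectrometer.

My comparison only works if Kit changes location while its amount stays steady, and the transferrin images establish neither. With clathrin blocked, mutant Kit seems to enter through rafts instead, gaining ubiquitin and being degraded within our three-hour window. I could end up cataloguing the effects of losing the receptor.

So I need both entrances shut from time zero. I will combine 50 µM Pitstop 2 with 1 µg/mL fresh, light-protected filipin and leave them on throughout. I also need vehicle and each drug separately, since filipin might shift phosphorylation by disturbing cholesterol.

Before booking anything, I will stain all four groups for Kit and blot parallel lysates. I will divide the mature band, near 160 kDa, by PI3K p85, keeping the immature 145 kDa band out of the measurement. Samples go forward only if the combination gives surface staining and a ratio close to vehicle.

That pilot is essential because findings differ between labs, and the evidence for rescue is qualitative and from one mouse line. Its signalling effects remain unestablished.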